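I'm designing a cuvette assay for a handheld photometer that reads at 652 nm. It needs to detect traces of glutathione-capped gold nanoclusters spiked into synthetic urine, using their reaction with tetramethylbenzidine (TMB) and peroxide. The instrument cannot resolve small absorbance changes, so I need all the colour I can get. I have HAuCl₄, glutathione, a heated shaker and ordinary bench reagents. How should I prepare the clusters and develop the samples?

The colour these clusters produce per minute depends strongly on the pH at which they grew. Growth at pH 10 gives roughly 30 times the TMB activity of simply heating the two reagents at their natural pH of about 2. The advantage holds in synthetic urine, and it doesn't depend on which instrument reads the colour.

To 736 µL of water, add 100 µL of 20 mM HAuCl₄ and 150 µL of 20 mM glutathione. Now add 14 µL of 1 M NaOH, which is the step that counts. Run the shaker for 24 hours at 70 °C and 500 rpm. Transfer the product into Dulbecco's phosphate-buffered saline through three rounds on 10 kDa filters (5,000 × g, 15 minutes), then filter it at 0.22 µm.

Develop samples and standards, both in synthetic urine, with TMB and 1 M H₂O₂. Urine salts can pull the mixture towards neutral, where activity drops, so check the final pH. Grow the clusters at pH 10 and buffer every cuvette to pH 3.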